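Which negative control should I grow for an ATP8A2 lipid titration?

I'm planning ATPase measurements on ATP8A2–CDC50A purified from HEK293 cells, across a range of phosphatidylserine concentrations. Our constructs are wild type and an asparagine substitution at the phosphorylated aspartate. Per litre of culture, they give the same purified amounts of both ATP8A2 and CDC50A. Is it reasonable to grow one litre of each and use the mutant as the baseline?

Yes, grow one litre of each and use the aspartate mutant. It lacks the phosphorylation site required for turnover, and you say that it purifies with wild-type amounts of both subunits. That makes it a sound control.

This kind of mutant causes trouble when it yields much less complex, leaving equal eluate volumes badly matched. That happens with D560N in Drs2p–Cdc50p overexpressed in yeast, where the dephosphorylation mutant E342Q is the better ATPase control. Your yields rule out that problem for your own protein and host, so making a glutamate mutant would add work without improving this comparison.

Grow and purify the two cultures side by side, and quantify the eluates as you normally would. Put equal amounts of complex into reactions with the same detergent and ATP concentrations. At each phosphatidylserine concentration, measure both rates while product formation is linear, and subtract the mutant rate from the wild-type rate. Then fit the corrected rates against lipid concentration. Go ahead with the constructs you have.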